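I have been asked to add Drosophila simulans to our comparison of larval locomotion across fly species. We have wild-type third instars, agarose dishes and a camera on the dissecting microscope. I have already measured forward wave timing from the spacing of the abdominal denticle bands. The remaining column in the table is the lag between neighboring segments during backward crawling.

Ordinarily I would wait for reversals or poke the head, but spontaneous reversals are brief and a poke soon wears off, leaving too few consecutive cycles. I need a lasting stimulus. I'll tie one filament of dental floss around the thorax, indenting without cutting, and leave it on while filming. In melanogaster, this induces bouts of 3–10 backward waves with abdominal phase lags resembling those of the isolated nervous system. I can't assume simulans responds alike, so I'll first check a few for straight bouts of at least three waves. I'll label the column as constriction-induced crawling.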